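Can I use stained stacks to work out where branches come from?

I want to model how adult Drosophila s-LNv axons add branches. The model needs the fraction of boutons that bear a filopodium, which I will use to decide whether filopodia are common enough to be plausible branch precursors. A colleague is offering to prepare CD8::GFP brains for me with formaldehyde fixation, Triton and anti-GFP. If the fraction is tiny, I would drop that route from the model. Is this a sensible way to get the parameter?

Best answer: Estimate that fraction from unfixed brains, imaged in saline immediately after dissection. Ask your colleague for the living CD8::GFP flies and use their native fluorescence, with a consistent interval between dissection and imaging.

Many of the fine filopodia on these boutons can be absent from view once a brain has been fixed and immunolabelled with detergent. The larger branches can look perfect, so inspecting the slides will give you little warning. Boutons that had a filopodium could be entered as bare, your fraction would come out too low, and you might discard the very route you set out to evaluate. A cytoplasmic marker is a poor substitute, as it can miss these structures in live tissue too.

Before fitting anything, follow some terminals from live imaging through fixation and then staining, scoring them blind beside unfixed brains left in saline equally long. Be wary of the fraction if it grows while brains wait. Abundance alone will not prove that filopodia become branches, but keep that route in the model until you have the fresh-brain estimate.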